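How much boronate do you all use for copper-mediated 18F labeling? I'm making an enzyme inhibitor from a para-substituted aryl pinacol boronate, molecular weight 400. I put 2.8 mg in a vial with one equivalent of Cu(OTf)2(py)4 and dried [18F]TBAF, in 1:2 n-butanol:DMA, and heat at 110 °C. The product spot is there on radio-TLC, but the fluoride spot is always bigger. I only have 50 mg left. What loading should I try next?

Most people would double the boronate. That usually helps, but it spends your stock recovering conversion you may get just by letting copper and fluoride stir together first. At your loading, that change can give roughly twice the conversion.

1. Dry the fluoride with little base, such as 0.75 µmol tetrabutylammonium bicarbonate, and take it up in 200 µL n-butanol.
2. Add 4.9 mg copper complex in 100 µL DMA. **Stir for 5 minutes at room temperature with no boronate present.**
3. Add your 2.8 mg of boronate in 300 µL DMA.
4. Stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.

Don't premix copper with precursor or add copper last, since either skips the useful step. The suggested reason, still unproven, is that a preformed copper–fluoride complex eases transmetalation.

This hasn't been established across substrates, and five minutes is simply a working value, so run it a few times each way. If it helps, keep the pre-stir and reduce boronate and copper together for as long as you meet your target.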